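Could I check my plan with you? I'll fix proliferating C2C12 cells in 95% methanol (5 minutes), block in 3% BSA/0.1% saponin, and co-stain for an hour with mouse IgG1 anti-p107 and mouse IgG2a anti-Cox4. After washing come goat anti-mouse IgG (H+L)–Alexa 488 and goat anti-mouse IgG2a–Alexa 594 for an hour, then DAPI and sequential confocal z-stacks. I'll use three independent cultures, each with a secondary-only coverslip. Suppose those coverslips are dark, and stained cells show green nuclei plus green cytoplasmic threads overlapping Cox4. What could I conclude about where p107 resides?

At first sight, green nuclei plus green threads overlapping Cox4 would put p107 in both the nucleus and mitochondria. Dark secondary-only coverslips argue against autofluorescence or secondaries sticking to the cells, and sequential scanning makes bleed-through unlikely.

But is everything green really p107? Let me follow what each antibody binds. Your red secondary is specific for IgG2a, so it finds anti-Cox4. Your green secondary is against mouse IgG heavy and light chains, so it recognises all the IgG subclasses. It will bind the IgG1 anti-p107, and it will also bind the IgG2a anti-Cox4. Cox4 is abundant, so I'd expect clear green threads matching the red ones even if the mitochondria contained no p107 at all. The red secondary may compete for some sites, but it won't reliably block them.

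Would your controls reveal that? The secondary-only coverslips lack the Cox4 antibody, so they would stay dark. Sequential scanning can't help, because the green dye really would be on the mitochondria, and all three cultures would repeat the same artefact.

The nuclear signal is different. Anti-Cox4 shouldn't label nuclei, so green nuclei without red probably come from the p107 antibody, and they fit the protein's usual location.

I'd replace the green secondary with a cross-adsorbed goat anti-mouse IgG1–Alexa 488, then add coverslips with each primary alone plus both secondaries. Cox4 alone should give no green, and p107 alone should give no red. If green threads persist with p107 alone, check that they disappear after p107 knockdown or knockout before assigning them to the protein.

As planned, the experiment would support nuclear p107, but it could not tell you whether any is in mitochondria, because your secondary would produce that overlap either way.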